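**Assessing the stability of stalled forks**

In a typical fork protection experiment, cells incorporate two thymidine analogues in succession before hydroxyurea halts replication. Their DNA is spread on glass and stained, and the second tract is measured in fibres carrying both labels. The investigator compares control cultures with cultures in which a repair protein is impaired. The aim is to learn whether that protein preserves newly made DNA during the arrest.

A full-length tract does not prove preservation. The regressed arm of a reversed fork contains two nascent strands, and either is sufficient for staining. Degradation confined to one becomes measurable when S1 nuclease removes the other. This enzyme, familiar from gap assays, therefore belongs in protection assays too.

Divide every condition into digested and mock-digested samples. Following arrest, extract adherent cells for 5–10 minutes in an osmotically supported buffer containing 0.5% Triton X-100. Rinse into 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol (pH 4.6). Digest with 20 U/mL S1 at 37°C for 30 minutes, then wash, harvest and spread. Always compare samples that received the same digestion.

Shortening that needs S1 and is prevented by 50 µM mirin points to MRE11-dependent resection. Non-denaturing staining of nascent versus parental DNA helps distinguish this from gaps, and neutral comets identify a time before breakage.

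RAD52 inhibition appears to cause such concealed loss, although the evidence is sparse and needs confirming in each system. Where both strands disappear, as in BRCA2 deficiency, direct spreading suffices.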